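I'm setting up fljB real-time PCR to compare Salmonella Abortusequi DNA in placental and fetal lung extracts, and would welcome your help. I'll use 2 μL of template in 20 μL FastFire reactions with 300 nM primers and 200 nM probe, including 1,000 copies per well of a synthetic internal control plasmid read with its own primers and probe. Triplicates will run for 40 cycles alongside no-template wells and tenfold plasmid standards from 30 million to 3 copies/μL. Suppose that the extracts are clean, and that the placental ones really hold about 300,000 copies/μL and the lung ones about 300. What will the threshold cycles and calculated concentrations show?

Your placental wells will hold about 600,000 copies and your lung wells about 600, both well inside standards spanning 6 to 60 million per well.

If the numbers came out wrong despite good controls, I would look first at the calibrator. A misquantified or supercoiled plasmid can give a beautifully straight curve while shifting every result, perhaps by twofold or so. Linearizing it and checking its concentration helps, but that error would be shared by both tissues and leave their ratio intact.

Competition from the internal control would matter only if it depleted reagents before fljB crossed threshold. It has its own primers and starts at about the same level as the lung target, so both cross while reagents are plentiful. In placenta, fljB is about nine cycles ahead. The control itself may be delayed or flattened there, which would not invalidate the target reading.

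Expect threshold cycles of roughly 19 to 21 for placenta and 29 to 31 for lung, about ten cycles apart, with a standard slope near −3.3 and flat no-template wells for fljB. Calculated concentrations should be close to 300,000 and 300 copies/μL, recovering the thousandfold difference. Only the lowest standard should scatter noticeably.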